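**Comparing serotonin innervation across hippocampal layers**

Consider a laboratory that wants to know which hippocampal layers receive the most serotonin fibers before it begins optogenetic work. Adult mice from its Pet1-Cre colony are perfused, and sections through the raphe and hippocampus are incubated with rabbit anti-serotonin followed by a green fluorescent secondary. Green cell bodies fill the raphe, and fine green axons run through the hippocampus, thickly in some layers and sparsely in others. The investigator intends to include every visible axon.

Images like these arise when an antibody binds serotonin that was fixed inside the axon. Knowing what produced the signal tells us whether the fibers need any further identification.

Very similar pictures come from injecting a Cre-dependent GFP virus into the raphe. In that case, green indicates only that the vector was expressed, which can happen without Cre in non-serotonergic neurons. Each terminal field must then be co-stained for serotonin and its transporter, and accepted only where one of these markers follows the GFP axons.

In the present example, the fluorescence reports the transmitter directly. The mice carry Cre, but it plays no part in the labeling, and there is no viral reporter to leak. The investigator can count the stained axons by the ordinary procedure.

1. Select evenly spaced sections through the hippocampus, beginning at a random position.
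2. Check that a section processed without primary antibody shows no fibers, and that staining extends through the depth to be analyzed.
3. Outline the layers from anatomical landmarks or a nuclear counterstain, so that the fiber pattern does not influence the boundaries.
4. Place sampling fields systematically within each layer, and acquire confocal stacks at constant settings that resolve fine axons.
5. Trace all stained fibers in three dimensions, applying the same criteria to dense and sparse layers.
6. Divide the summed fiber length by the sampled volume to obtain a length density for each layer in each mouse.
7. Compare layers within animals, treating each mouse as one independent replicate.

Report the values as densities of serotonin-immunoreactive axons. As with any immunostain, fibers containing little antigen may be missed, so fixation and processing should be uniform. The sparse layers can be included on the same footing as the dense ones.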